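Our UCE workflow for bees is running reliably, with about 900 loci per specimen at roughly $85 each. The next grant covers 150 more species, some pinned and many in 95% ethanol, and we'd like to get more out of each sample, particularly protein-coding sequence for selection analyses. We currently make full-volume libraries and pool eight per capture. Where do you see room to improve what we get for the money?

I'd pilot low-coverage whole-genome sequencing in place of capture. Many bee genomes are around 250 to 500 Mb, so 20-fold coverage takes 5 to 10 Gb, often comparable in cost to enrichment on a high-output run. From good ethanol specimens, that can yield thousands of coding genes plus your UCEs, which you can extract with PHYLUCE. Use males where possible, because haploids assemble better, and check genome sizes, since some exceed 1 Gb.

Try about twelve specimens spanning your clades and preservation quality, assemble with SPAdes, and recover genes with BUSCO or miniprot. Downsample the reads to find the cheapest adequate depth. Avoid going very shallow, because sequence and alignment errors can mimic positive selection.

For large-genome species in 95% ethanol, consider RNA sequencing, which concentrates reads on genes. Spiders stored that way can yield thousands of coding sequences after years at room temperature. Bees are less certain, so pilot whole-body TRIzol extraction and amplified cDNA libraries on a few spare specimens, keeping vouchers, and check BUSCO recovery.

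Keep capture for the remaining large genomes and poor pinned material, adding exon baits if you have particular genes in mind. Many hymenopteran UCEs already overlap exons, so mine your existing data too, although such conserved genes are a biased sample for selection tests.

On costs, half-volume libraries usually work well, and quarter volumes are worth testing with good DNA. You can also try 12 to 16 libraries per capture, keeping degraded samples in separate, smaller pools. Use unique dual indexes and save some unenriched library, so that any specimen can go down either DNA route without another extraction.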